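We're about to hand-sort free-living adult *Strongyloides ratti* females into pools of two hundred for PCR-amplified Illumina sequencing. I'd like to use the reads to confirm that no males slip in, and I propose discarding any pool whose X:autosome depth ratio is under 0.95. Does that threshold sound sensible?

It could make you discard pure pools. Prepared this way, XX larvae of your species give roughly 0.7. The evidence for that value is one dataset, outcomes depend on the lab, and pooled adults may behave differently, so test your own workflow first.

Sequence individually verified, unmated adult females by the same protocol and take their ratio as b. If b is essentially 1, keep your threshold. If it is lower, divide each pool's ratio by b and try applying the 0.95 cutoff to that value instead.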